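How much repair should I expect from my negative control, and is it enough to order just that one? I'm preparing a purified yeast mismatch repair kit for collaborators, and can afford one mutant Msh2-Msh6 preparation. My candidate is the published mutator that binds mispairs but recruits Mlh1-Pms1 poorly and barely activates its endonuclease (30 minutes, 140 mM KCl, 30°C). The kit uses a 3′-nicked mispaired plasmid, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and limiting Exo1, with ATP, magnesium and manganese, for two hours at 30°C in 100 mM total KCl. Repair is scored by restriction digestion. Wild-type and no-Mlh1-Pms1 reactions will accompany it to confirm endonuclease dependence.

This mutant's defect was measured over 30 minutes at 140 mM KCl, whereas the kit allows four times as long at 100 mM. Lower salt generally strengthens protein contacts with DNA and can compensate for weak recruitment. Poor activation also leaves some activity, and a plasmid may need only one suitably placed incision to be repaired. With Exo1 limiting, the wild type could make many more nicks than it can use, so a large difference in incision could become a small difference in product.

What does manganese add? It can relax the endonuclease's requirements, allowing Mlh1-Pms1, helped by RFC and PCNA, to nick DNA with less dependence on Msh2-Msh6. Meanwhile, the mutant still binds mispairs and may still stimulate Exo1. It could therefore support excision from nicks it did little to create.

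Doesn't its mutator phenotype argue otherwise? In cells, repair must occur before the strand signal disappears. Your plasmid offers a persistent nick for two hours, so failure in vivo need not carry over.

Direct excision from the original nick is a smaller concern, since Exo1 travels 5′ to 3′, away from the mispair on this substrate. The no-Mlh1-Pms1 reaction will measure any such bypass. However, that reaction could be blank while the mutant repairs well, leaving your collaborators with a confirmed endonuclease requirement and a negative control that looks positive.

I would expect substantial repair, possibly approaching wild type, although these facts cannot supply a percentage. A defect in mispair recognition is a better prospect because it removes the step that directs both incision and excision to mismatched DNA.

One preparation is enough, but I would spend it on a mispair-binding mutant such as Msh2-Msh6-F337A. Before ordering, run the kit without Msh2-Msh6, since no mutant is likely to fall much below that background. If repair is low, place the order. If it is high, reduce the manganese until repair depends on Msh2-Msh6, and then order.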